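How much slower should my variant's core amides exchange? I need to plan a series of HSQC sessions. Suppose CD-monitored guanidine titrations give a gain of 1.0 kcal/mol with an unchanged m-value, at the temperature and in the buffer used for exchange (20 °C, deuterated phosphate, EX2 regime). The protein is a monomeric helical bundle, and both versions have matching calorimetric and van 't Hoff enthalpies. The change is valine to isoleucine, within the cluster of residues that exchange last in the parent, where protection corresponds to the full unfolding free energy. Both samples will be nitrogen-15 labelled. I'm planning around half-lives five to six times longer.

Under EX2, the observed rate is the intrinsic rate multiplied by the opening equilibrium constant. At 20 °C, RT is about 0.58 kcal/mol, so an extra 1.0 kcal/mol slows exchange about 5.6-fold, provided these amides exchange through global unfolding.

Could the titration show a gain that is absent in the NMR tube? Guanidine screens charges, but valine to isoleucine changes none. The unchanged m-value argues against an extrapolation artefact or a substantially altered unfolded state, and temperature, buffer and isotope already match. An intermediate invisible to CD would also matter, though agreement between calorimetric and van 't Hoff enthalpies makes a well populated one unlikely.

A very rare opening could escape both methods and take over exchange once global unfolding is suppressed. However, the parent's core protection already reaches the full unfolding free energy, so such routes contribute little there, and this modest stabilisation gives them limited room to emerge. The extra methylene could create a new local opening, but a conservative substitution that stabilises this very cluster more probably improves its packing. Amides outside the cluster that exchange by local fluctuations may barely change, which does not affect the core prediction.

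That leaves the intrinsic rates. Valine and isoleucine are both beta-branched and have similar effects on exchange chemistry, confined essentially to the substituted residue and the next one. Ordinary measurement error is probably larger, since an uncertainty of 0.2 kcal/mol would span roughly fourfold to eightfold slowing, which a normally spaced time series accommodates.

I am fairly confident in the expectation, and I would schedule the HSQC sessions around core half-lives five to six times longer, as planned.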